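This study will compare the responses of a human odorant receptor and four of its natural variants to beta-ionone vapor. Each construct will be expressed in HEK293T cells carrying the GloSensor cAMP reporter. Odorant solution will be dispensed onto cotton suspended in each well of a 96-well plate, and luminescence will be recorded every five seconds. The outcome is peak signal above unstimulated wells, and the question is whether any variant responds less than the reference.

Fix the medium at 50 µL per well for all constructs and controls before exposure. Peaks will be compared only between wells of equal volume, after subtracting the matching unstimulated trace at each time point. Wells known to be underfilled will be repeated, because they could mimic a loss of function.

We will not drain wells to speed vapor entry. Although diffusion calculations favor doing so, they assume that cells and reporter work equally well under less liquid. In practice, thinning to 20 µL can cut the response about threefold. The chosen volume is a starting point, and the optimum may be higher.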